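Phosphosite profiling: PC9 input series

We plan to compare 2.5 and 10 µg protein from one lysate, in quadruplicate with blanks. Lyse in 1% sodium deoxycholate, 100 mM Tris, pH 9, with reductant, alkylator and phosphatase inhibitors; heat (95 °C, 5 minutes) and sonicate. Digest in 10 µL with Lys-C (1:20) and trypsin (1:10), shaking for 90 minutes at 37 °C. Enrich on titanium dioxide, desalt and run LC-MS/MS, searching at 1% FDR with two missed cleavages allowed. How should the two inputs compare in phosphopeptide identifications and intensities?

Heating in deoxycholate unfolds proteins, and Lys-C and trypsin both remain active in 1% detergent. Titanium dioxide then captures phosphopeptides, whose signals scale roughly with the amount loaded. Identifications rise more slowly, because extra material only adds peptides that were previously below the detection threshold.

Ninety minutes is short beside an overnight digest, but the high enzyme ratio and small volume compensate. Trypsin is at 25 ng/µL for the lower input and 100 ng/µL for the higher, compared with roughly 10–20 ng/µL in many overnight protocols, and Lys-C assists at lysines. Both inputs should be adequately digested, and allowing two missed cleavages covers most of the slow cutting near phosphorylated residues.

The 10 µg samples should give more phosphopeptide identifications, though well short of four times as many. Shared peptides should be roughly fourfold more intense before normalisation, or somewhat more if surface losses weigh on the smaller input. The 2.5 µg samples should yield mainly the more abundant subset, with more missing values across quadruplicates. Blanks should give almost no identifications.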